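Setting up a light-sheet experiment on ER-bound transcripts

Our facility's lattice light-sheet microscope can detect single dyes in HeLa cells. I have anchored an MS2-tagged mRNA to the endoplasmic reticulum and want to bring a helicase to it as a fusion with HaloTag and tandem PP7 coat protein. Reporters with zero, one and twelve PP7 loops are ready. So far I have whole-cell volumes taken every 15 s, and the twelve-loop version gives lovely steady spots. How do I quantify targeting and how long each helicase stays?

Give up the whole-cell volumes and image one plane quickly. In cells, tandem PP7 generally remains on a loop for seconds, although its nanomolar affinity would suggest minutes. Your steady spots can arise from overlapping visits to twelve loops. On one loop, 15 s sampling will miss most visits, and linking the detections will splice different helicases together.

1. Establish targeting first. Label with about 100 nM bright far-red ligand and record every 2 s for 5 min. Start with 500 ms for the protein, to blur free molecules, and 300 ms for the RNA.

2. Count a transcript as targeted if it has one or more colocalisations lasting at least 8 s. Use cells with more than 15 trackable mRNAs. The loopless reporter should score near zero. The result tells you how many RNAs recruit, but not what share of the time they are occupied.

3. Time the visits in separate movies of the one-loop reporter, which is also your standard for single-molecule brightness. Drop to about 1 nM ligand and 100 ms exposures. Try a 0.3 s interval, then adjust it to a tenth of the mean dwell or less.

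4. Divide traces into bound and unbound stretches, bridging as little as possible. For exponential on-times, subtract the shortest detectable duration from each visit, sum the remainders, and divide by the number of observed departures. Visits cut short by the movie ending or the RNA leaving the plane add time but no departure. Leave out the 8 s rule, which would discard roughly nine visits in ten.

5. Repeat at several laser powers and with a loop that binds about tenfold more weakly. Little dependence on power, together with shorter visits on the mutant, lets you call disappearance from a visible RNA dissociation.

The usual figure of about 3.6 s is only a starting guess, since it rests on one construct in U2OS cells. Your helicase may hold RNA itself, so trust your own measurement.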